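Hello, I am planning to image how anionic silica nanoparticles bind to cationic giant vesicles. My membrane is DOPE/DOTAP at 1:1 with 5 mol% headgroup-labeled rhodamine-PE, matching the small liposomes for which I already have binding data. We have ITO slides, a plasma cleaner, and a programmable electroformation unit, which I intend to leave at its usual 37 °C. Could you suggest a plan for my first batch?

Change that setpoint to 3 °C. At your rhodamine loading, expect the film at 37 °C to be fluid but full of interbilayer connections, with essentially no usable vesicles even after plasma cleaning. You need a temperature at which the lipids and dye together stay lamellar.

Clean the slides with nitrogen plasma, confirm that the filled chamber reads 2 to 4 °C, and swell there for three hours. Try progressively higher amplitudes than DOPC requires. Add nanoparticles afterward at room temperature. Dyes differ and this setting is empirical, so also try one batch at 20 °C.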